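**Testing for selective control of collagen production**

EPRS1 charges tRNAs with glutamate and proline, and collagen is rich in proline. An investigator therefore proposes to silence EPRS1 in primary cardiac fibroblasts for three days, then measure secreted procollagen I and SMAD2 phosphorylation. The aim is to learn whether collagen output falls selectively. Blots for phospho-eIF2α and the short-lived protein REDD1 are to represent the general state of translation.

A claim of selectivity requires a direct measurement of overall synthesis. After three days of glutaminyl-tRNA synthetase knockdown, U2OS cells make protein at only about 30% of the usual rate, yet phospho-eIF2α does not climb and REDD1 persists. One suspects that uncharged tRNA remains insufficient to activate GCN2 and that REDD1 turnover compensates. Comparable loss of leucyl-tRNA synthetase has no such effect on synthesis. EPRS1-depleted fibroblasts might resemble either case, and normal blots with efficient silencing would not say which.

The essential step is to label the cells when collagen is sampled. Supply [³⁵S]methionine/cysteine for two hours, withdrawing neither nutrients nor serum, and count the label that precipitates in acid. Treat non-targeting cultures identically. To obtain a background value, expose additional cultures to 100 µM cycloheximide beginning 30 minutes before labeling.

Express all counts per cell or per unit of protein. Subtract the background from both the silenced and the non-targeting values, and take their ratio.

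A reduced ratio raises the question of whether any similar slowdown would lower collagen as much. This can be approached by titrating cycloheximide to the same depth throughout the three days, with daily replacement of drug and medium, and repeating the comparison with lactimidomycin. For orientation, 10 µM cycloheximide over that period lowers protein accumulation, an imperfect proxy for synthesis rate, by roughly 85%.

Report total SMAD2 beside its phosphorylated form in every condition. S6 kinase illustrates why both matter. Extended cycloheximide treatment depletes that protein while increasing the proportion phosphorylated, but glutaminyl-tRNA synthetase knockdown decreases phosphorylation at constant abundance. A synthesis defect can thus accompany a phenotype without explaining it.

If the fibroblasts incorporate label normally, the investigator should dispense with the inhibitors. If they do not, the collagen effect should be called selective only when it exceeds that of matched inhibition.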